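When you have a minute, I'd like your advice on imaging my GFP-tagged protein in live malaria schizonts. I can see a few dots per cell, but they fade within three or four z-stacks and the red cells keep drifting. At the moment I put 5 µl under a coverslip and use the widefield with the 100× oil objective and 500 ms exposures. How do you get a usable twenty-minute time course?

Stick the cells down and cut the light dose sharply. Repeated 500 ms stacks bleach GFP and damage schizonts, while an unsealed drop flows as it dries.

1. Coat a glass-bottomed dish with 0.5 mg/ml concanavalin A for 10–20 minutes and rinse. Add cells washed in PBS or protein-free RPMI, settle for ten minutes and gently rinse to leave a monolayer.

2. Add warm, phenol red-free complete medium with HEPES, then gas or seal the dish. Image at 37 °C, prewarming the microscope for an hour to limit focus drift, and use hardware autofocus if available.

3. Find and focus cells in dim brightfield. Start at 10% excitation, 50–100 ms and 2 × 2 binning, adjusting until the dots are just reliably detectable.

4. Take five to seven planes about 0.7 µm apart once a minute, with the light off between exposures. If the dots move quickly, image a single plane more often.

Afterwards, compare with a neighbouring unexposed field. If those cells are bright and healthy while yours have faded, reduce the light further. If both look poor, check temperature and medium.

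If the signal is still too weak, try a spinning disc with a sensitive camera or, longer term, retag with the brighter mNeonGreen.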